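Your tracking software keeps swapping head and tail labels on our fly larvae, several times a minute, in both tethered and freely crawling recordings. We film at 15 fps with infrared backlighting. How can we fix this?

The likeliest cause is that the tracker loses orientation when the larva bends or contracts, because the two ends look alike in silhouette. The best general fix is to assign the head once and carry that label forward by position. The exact controls depend on your software version, so first step through about ten swaps and see what the animal is doing at each.

If swaps coincide with tight bends, hunching or collisions, exclude those frames and reassign the head for each clean stretch between them. A useful rule is to choose whichever assignment moves the two endpoints least from the previous good frame. You can apply this to exported coordinates, which also rescues existing recordings.

If labels flip while the body is straight and waves run from head to tail, the larva is really backing up and the tracker is probably calling the leading end the head. Turn off assignment by direction of travel if you can. It is especially unreliable in tethered animals, which barely advance, so identify their ends relative to the attachment point. A tether near the head can itself provoke reversals, in which case move it toward the tail.

If swaps happen during ordinary forward crawling, inspect the thresholded outline. Overexposure can erase the translucent head, while droplets or the tether can add a false tip. Lock exposure and gain, dim the backlight until the dark mouth hooks show, blot excess water and mask the tether. Your 15 fps is enough, so more pixels per larva will help more than faster filming.

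Check the result against a few minutes of hand-scored video from each setup, using the mouth hooks to identify the head and including some real reversals to make sure they survive correction. If swaps persist, train DeepLabCut or SLEAP on roughly 200 labelled frames with plenty of bent and tethered postures.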